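See few plant cells glowing in both of two viral reporter colours, and you might decide that very few genomes start each infection. But doubles also become scarce when one colour contributes less. Lock the shares at half each, and the calculation has to lower the founder count.

Or press a tiny probe against an artery, and fit every site as though it had a sugar coat. Bare sites obligingly return a short coat, and you report thinning where there are holes. In both, whatever we let vary has to make up for what we decreed.

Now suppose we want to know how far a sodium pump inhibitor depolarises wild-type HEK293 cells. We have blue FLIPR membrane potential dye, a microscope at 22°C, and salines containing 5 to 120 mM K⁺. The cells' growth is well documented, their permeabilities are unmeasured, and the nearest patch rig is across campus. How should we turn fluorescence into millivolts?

We must assign each saline a voltage, and that is our decree. The dye's sensitivity, like the founder count or coat length, will make up the difference. Borrow excessive Na⁺ and Cl⁻ permeabilities for the Goldman-Hodgkin-Katz equation, and the inhibitor looks too weak. Use Nernst on cells that barely follow K⁺, and it looks too strong.

So start with Nernst, and test it. Record baseline fluorescence, F0, at 5 mM. Swap Na⁺ for K⁺, keeping dye and quencher constant, and wait 30 seconds per step. Regress ln(F/F0) on ln[K⁺] above 10 mM, with an intercept. You can get within about 10% of voltage clamp if K⁺ dominates, but HEK cells don't promise that. The slope should be near 0.7, the known magnitude of the dye's apparent charge. One or more suggests underestimated changes. Well below 0.6, they may be inflated twofold or more, so take your cells to that rig before using the calibration.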